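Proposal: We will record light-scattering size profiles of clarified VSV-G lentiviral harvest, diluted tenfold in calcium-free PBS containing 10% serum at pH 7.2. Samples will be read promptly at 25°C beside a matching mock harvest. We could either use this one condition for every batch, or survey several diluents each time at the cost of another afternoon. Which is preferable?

Review: The profile treats each scattering object as one particle, and joined units would make it read large. Cloners face similar accounting when two DNA fragments in one circle are taken for a single long insert.

For this vector, extensive self-aggregation in neutral, calcium-free buffer requires a shortage of serum relative to virus. Purified stocks can then peak near 400-500 nm, and raising the ratio disperses them.

Your diluent already supplies abundant serum per virion, since you cut the virus tenfold while keeping serum at 10%. Take the first option. Expect mostly dispersed vector near 60-100 nm, overlapping the serum aggregates seen in your mock, with free protein near 10 nm. One condition per batch is enough.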